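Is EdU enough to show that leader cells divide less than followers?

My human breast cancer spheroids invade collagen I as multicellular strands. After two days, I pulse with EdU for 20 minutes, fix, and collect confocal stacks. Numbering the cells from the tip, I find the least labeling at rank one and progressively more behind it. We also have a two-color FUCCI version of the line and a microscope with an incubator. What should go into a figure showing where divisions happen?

EdU alone could give you the opposite of the right answer. Position swapping can depend on cycle phase, with cells synthesizing DNA as followers and moving forward in G2. Leaders can then divide most often while labeling least. Your FUCCI line can hide this because it pools S with G2, as well as G0 with G1.

1. Separate the phases at every rank, which is the most important step. Use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.

2. Plot G2/S and M/Ki-67 beside the raw fractions. Both ratios should be flat if positions are fixed and phase durations uniform. A climb toward the tip suggests drift, even if quiescent leaders flatten the raw curves. Predict divisions per cell from the raw mitotic fraction.

3. Give EdU pulses ranging from 15 to 120 minutes and fix at once. Labeled G2 cells have just left S and should resemble its profile. Under drift, older, unlabeled ones lie farther forward. Late S cells can contaminate the youngest group.

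4. Film the strands and count divisions per cell-hour by position, to exclude leaders merely lingering in mitosis. Align about a hundred tracks backward from division and average their signed velocity relative to the moving tip. Look for slow forward motion, perhaps a few micrometers per hour, confined to G2. Single tracks and unsigned speeds will miss it.

5. Test whether that motion suffices. Model each phase fraction as ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x the distance from the tip. Get diffusivity D and velocity V from tracks, adding negative velocity in G2. Set transition rates from phase durations, let each mitosis yield two cells, fit cycle entry by position to your S profile, and compare predicted with observed mitoses.

Results differ among labs, and live confirmation is thin. Reversal depends on the S gradient, drift speed, and G2 length, so let your movies decide the claim.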